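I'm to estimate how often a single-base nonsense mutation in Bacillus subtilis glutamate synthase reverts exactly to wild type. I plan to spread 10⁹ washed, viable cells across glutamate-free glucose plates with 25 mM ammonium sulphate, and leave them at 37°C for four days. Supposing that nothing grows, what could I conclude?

I'd be reading a negative from one customary nutrient level. That can mislead when the level was set for an efficient system and the thing sought is a feeble one, which may need much more input to show itself. Mutants that bypass this enzyme are a case in point. They run aspartase backwards, and are missed at 25 mM ammonium sulphate, probably because that route is inefficient.

But is anything I'm counting feeble? An exact revertant has the native enzyme under its native control. It is the wild type, for which this recipe was designed, so it will form a colony. Any bypass mutants I missed wouldn't belong in my count.

I'll use the plates as planned. If they stay empty, I'll report that exact revertants make up less than about three in 10⁹ cells of this culture, at 95% confidence.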